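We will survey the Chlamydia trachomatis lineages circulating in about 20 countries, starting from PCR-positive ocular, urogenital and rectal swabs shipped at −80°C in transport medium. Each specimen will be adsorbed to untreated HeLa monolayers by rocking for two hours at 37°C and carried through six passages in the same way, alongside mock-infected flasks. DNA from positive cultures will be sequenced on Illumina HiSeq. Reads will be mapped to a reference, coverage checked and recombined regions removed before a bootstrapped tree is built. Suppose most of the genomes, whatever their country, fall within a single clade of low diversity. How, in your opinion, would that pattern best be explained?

The obvious reading is that one recently expanded lineage dominates C. trachomatis worldwide. The mapping checks and removal of recombination would make the tree credible for the genomes obtained.

Those genomes, however, come only from strains that survive six passages by rocking on untreated HeLa cells. Ocular and ordinary urogenital strains, serovars A to K, infect poorly this way and generally need centrifugation or DEAE-dextran pretreatment. Lymphogranuloma venereum (LGV) strains infect efficiently without help. Repeating the step compounds their advantage, so most other strains will dwindle away while LGV, probably largely from rectal swabs, persists. LGV is itself a clade of low diversity, and it would emerge regardless of country. Mock-infected flasks cannot reveal this loss.

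The authors should genotype ompA in the original swabs and compare culture successes with failures. For the survey, they should sequence directly from swabs after target enrichment, or centrifuge the inoculum at every passage.

Selection for LGV during culture is the best explanation, and the tree cannot establish which lineages predominate in patients.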